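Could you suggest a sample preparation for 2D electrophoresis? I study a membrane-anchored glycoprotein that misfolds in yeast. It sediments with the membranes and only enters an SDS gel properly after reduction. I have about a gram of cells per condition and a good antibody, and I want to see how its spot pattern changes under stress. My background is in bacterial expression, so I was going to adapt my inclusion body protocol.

Take the detergent out of your lysis and wash buffers. Inclusion body protocols usually rely on Triton X-100, but your aggregates may sit within membranes. Triton can make such aggregates grow until they need SDS or guanidine with reductant to dissolve. You could lose most of the protein before loading the strip.

For each gram of cells, begin with these amounts.

1. Break the cells in 50 mM sodium phosphate pH 7.2 containing 5 mM EDTA and 1 mM PMSF. Preclear at only 800 × g for 5 minutes, as even a brief full-speed spin can bring down your target.
2. Centrifuge the supernatant for 45 minutes at 16,000 × g and 4°C.
3. Either move straight on or rinse in 1 mL of the same buffer and spin again. Use 1 M NaCl only if you want peripheral proteins removed. It can cost you large chaperones and must be rinsed away.
4. Suspend the drained membranes in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix at room temperature for one hour. The CHAPS is fine here, and the DTT is needed to break the cross-links.
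5. Spin for 45 minutes at 16,000 × g and 20°C, and save both fractions. Bring the supernatant to 0.5% ampholytes for focusing.

This advice rests on limited, qualitative evidence, so measure your own recovery. Boil the residue in 4% SDS with DTT, blot matching proportions of residue and extract, and divide the extract signal by their total. Do this with and without any wash you introduce. To confirm disulfide linkage, extract a spare portion without DTT, keeping the whole 45-minute spin because untreated aggregates settle more slowly than enlarged ones.

Finally, probe the 2D gel to verify that the protein focuses. If you later pursue very basic partners, consider a non-equilibrium pH gradient.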